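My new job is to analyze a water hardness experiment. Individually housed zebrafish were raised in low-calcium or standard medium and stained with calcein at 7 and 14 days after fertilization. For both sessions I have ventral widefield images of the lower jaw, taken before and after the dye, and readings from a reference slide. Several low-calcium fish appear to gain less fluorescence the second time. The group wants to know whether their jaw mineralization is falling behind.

Before I interpret a weaker week, I should ask whether anything besides bone could have changed. From roughly four weeks of age, the jaw carries breeding tubercles with keratinized caps that take up calcein. Losing those caps leaves the area unstained for a week or two, which can pass for reduced mineralization. But my last session was on day 14, well before tubercles form. That explanation is unavailable here, and I can measure the jaw bones directly.

I will draw landmark-based outlines without knowing which medium each larva came from. For every picture, F is the jaw mean minus nearby background, divided by the reference mean. Subtracting that day's prestaining F will account for label left over from the earlier bath.

Next I will compare the change in uptake from day 7 to day 14 between media, and look at body length in case growth slowed generally. If the low-calcium group still lags, I will report reduced uptake in jaw bone.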